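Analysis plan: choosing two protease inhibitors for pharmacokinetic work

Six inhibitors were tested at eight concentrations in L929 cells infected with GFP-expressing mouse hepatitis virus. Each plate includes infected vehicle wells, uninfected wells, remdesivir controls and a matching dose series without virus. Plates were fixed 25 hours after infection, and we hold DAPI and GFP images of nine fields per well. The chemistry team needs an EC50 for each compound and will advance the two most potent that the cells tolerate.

Fit the curves to an infection score that includes syncytia detected from DAPI alone, whether or not they are green. This virus fuses and kills cells, and dying cells quickly lose GFP, so by 25 hours some syncytia may be attached but dark. A GFP gate calls their nuclei uninfected. The loss is probably greatest in vehicle wells, which would understate inhibition and inflate EC50 values.

1. Segment nuclei, with size limits that retain large clumps.
2. Build a GFP mask, setting the threshold from uninfected wells.
3. Merge closely spaced nuclei with CellProfiler's SplitOrMergeObjects and filter the clusters by area. Choose cutoffs that recover hand-marked syncytia, including dark ones, but find almost none in equally dense uninfected wells.
4. Report nuclear count, GFP area, syncytium count and cluster area, each per imaged area. Cluster area matters because counts can fall as syncytia join.
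5. Score each well as the fraction of nuclei in either mask, counting each nucleus once. If packed nuclei cannot be separated, use DAPI-positive area throughout.
6. Calculate inhibition as 100 × (vehicle − treated) / (vehicle − uninfected), using same-plate control means, and fit a four-parameter logistic curve for each compound.

Before ranking, confirm that remdesivir lowers GFP area and syncytia while preserving cell number, and require the same of each candidate. Inspect the virus-free series for toxicity and drug-induced clumping. Flag doses with little GFP and few nuclei, since neither mask can recover detached cells.

The size of the bias is not established, and the combined score needs validation on these images. We will therefore overlay the masks, report the share of syncytia lacking GFP at each dose, and show GFP-only EC50 values alongside the main estimates. Before any repeat, a time course with GFP, brightfield and Annexin V will place fixation at or just before peak fluorescence.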